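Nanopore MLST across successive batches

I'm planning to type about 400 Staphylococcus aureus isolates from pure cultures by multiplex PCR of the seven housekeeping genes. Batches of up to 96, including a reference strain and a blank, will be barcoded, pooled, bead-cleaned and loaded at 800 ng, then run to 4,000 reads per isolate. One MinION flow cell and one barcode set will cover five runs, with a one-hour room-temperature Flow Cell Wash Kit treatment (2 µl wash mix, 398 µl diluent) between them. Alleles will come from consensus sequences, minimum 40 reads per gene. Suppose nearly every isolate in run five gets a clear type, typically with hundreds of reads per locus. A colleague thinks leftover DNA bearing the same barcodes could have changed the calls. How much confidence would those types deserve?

Your colleague's route exists, so let's follow it. Each isolate's amplicons receive a barcode and enter the flow cell, where most are never sequenced. The wash digests and flushes out the bulk of that remainder. Any intact survivors then compete with 800 ng of fresh library, and those that are read get assigned to the barcode's new owner. Carryover after a nuclease wash is roughly 0.1%, and DNA from earlier runs has been washed repeatedly, so it hardly accumulates.

Your 4,000 reads average about 570 per locus. Even a pessimistic 1% carryover contributes only about six old reads, which the consensus outvotes. Changing an allele would take something approaching half the reads.

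The vulnerable case is a locus that fails in the new PCR, leaving only old molecules to represent it. Those few reads would fall well below your 40-read minimum, giving you a missing call. They couldn't supply the hundreds you typically see.

You can therefore trust the clear run-five types about as much as those from run one. Inspect any locus near the cutoff or with mixed alleles, and give the blank a barcode used for an isolate in run four so that it shows your colleague the actual carryover.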